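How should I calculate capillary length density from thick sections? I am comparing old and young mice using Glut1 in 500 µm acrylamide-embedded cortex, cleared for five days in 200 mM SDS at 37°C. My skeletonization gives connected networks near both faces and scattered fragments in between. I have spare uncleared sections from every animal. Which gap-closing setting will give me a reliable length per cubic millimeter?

Fix the labeling before closing gaps, because software cannot measure vessels that never stained. Your five-day clearing is the first suspect. In this preparation, antibodies label best after one or two days, and their reach shrinks by day three, probably as epitopes are damaged. The faces can still look perfect, so missing label gets reported as missing capillaries.

Take spares from three animals, covering both ages, and give matched pieces one, two or three days of SDS. Keep everything else constant, stain for 18–24 hours, and image right through without changing settings. For each plane, make a vessel mask and compute mean intensity inside minus mean intensity outside. Compare how deep you get before that value drops to half its peak. Reject conditions that look even merely because they are dim, since lost epitopes also mean less antibody depletion.

Process both age groups with the winning time, stain for three days, and confirm continuous central vessels before dividing skeleton length by volume. Not every lab sees this decline, so let your spares settle it.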